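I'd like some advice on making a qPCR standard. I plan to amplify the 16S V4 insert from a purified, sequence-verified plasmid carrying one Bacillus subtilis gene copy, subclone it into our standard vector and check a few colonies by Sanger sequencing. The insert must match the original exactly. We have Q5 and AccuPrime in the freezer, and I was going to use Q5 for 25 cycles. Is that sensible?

Yes, use Q5. Fidelity alone can be a poor guide when 16S is amplified from a mixture of organisms, because PCR can join parts of different templates into chimeras. With a simple V4 mock community at 30 cycles, Q5 can give several times more of these than AccuPrime, even while making fewer base errors. For a survey of rare taxa, I would ask you to compare enzymes on a mock first.

Your tube, however, holds one purified plasmid with one 16S sequence. There is no second version of the gene to join it to, so an enzyme comparison would tell you nothing useful. What could spoil your standard is a wrong base, and fidelity is the right guide to that.

Set up the reaction as the manufacturer directs, with a no-template control. Confirm a single band of the expected size, purify it and clone it. Sequence both strands of the insert from three or four colonies, and keep a clone that matches the original. Go ahead with Q5 at 25 cycles.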